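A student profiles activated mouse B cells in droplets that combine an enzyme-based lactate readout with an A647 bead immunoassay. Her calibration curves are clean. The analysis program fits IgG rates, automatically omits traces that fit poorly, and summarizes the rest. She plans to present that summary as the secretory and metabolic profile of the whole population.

A quick summary could understate lactate release and misstate IgG secretion, because the omitted cells may be a distinct group.

**1. Why might traces fail despite clean calibration?**

In the lactate mix, a sizable subset of living B cells can destroy A647 fluorescence throughout their droplets, probably through oxidation. Standards contain no cells and miss this. Removing affected droplets leaves cells with lower lactate output and possibly higher IgG output, although evidence for the latter is weaker.

**2. How should she identify affected droplets?**

She should image the same cell preparation with and without the mix. Fit quality and bead-to-droplet ratios are insufficient, so she needs whole-droplet intensity I. Percentage loss equals 100 × (first I − minimum later I) / first I. Her threshold is the median loss plus three standard deviations among cell-containing droplets without mix.

**3. What should she present?**

She should show the fraction exceeding that threshold, with their IgG designated unmeasurable. Comparing the other cells' secretor frequency and rates with the no-mix sample estimates the bias. If many droplets fade, that sample should supply her population IgG figures.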